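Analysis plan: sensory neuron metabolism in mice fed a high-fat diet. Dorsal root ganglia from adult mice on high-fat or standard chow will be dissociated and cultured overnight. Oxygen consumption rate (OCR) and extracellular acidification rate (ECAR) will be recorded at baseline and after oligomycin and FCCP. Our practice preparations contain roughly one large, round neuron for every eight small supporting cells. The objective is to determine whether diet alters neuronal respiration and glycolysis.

We will begin with unpurified cultures. Cell counts suggest that glia should dominate ECAR, but the much larger neurons may supply nearly all of both signals, and purification risks losing the largest. That expectation rests on limited rat evidence, so we will validate it in mice on each diet.

Sister wells on uncoated plastic will be washed repeatedly soon after plating, removing loosely attached neurons and leaving adherent non-neuronal cells. Timing will be piloted by staining. Washed and mixed wells will receive identical injections the next day, followed by NeuN and DAPI counts to confirm neuron removal and ample remaining cells.

For each readout and injection, the non-neuronal share will be calculated from background-corrected rates per well as (washed rate / mixed rate) × (non-neuronal count in mixed wells / non-neuronal count in washed wells).

If this share cannot plausibly explain the diet effect, mixed cultures will be retained. Otherwise, we will enrich neurons. Rates per total nuclei will be compared between same-plate animal pairs, after confirming similar neuronal proportions.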